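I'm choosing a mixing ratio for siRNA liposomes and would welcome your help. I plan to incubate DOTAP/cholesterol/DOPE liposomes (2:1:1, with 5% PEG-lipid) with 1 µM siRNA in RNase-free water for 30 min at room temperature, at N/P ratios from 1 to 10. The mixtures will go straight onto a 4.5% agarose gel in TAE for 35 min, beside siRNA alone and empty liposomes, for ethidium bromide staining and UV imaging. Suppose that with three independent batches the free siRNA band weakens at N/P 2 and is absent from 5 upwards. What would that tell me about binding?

A band can disappear because RNA is degraded or sticks to the tube. Here, however, the incubation is brief, the water is RNase-free and there is no purification step in which to lose material. The siRNA-only lane controls for shared handling. Nuclease carried in with the lipid would have to destroy nearly all of the duplex in 30 minutes, at similar ratios in three independent batches. That is far less likely than DOTAP binding it as positive charge comes into excess.

The stain also deserves thought, because cationic lipid can exclude ethidium from RNA. Bound siRNA may therefore glow weakly or not at all in the wells. That exclusion itself reflects binding, and free siRNA migrating away from the lipid would still stain normally.

The result would show that the liposomes bind siRNA partially at N/P 2 and essentially completely from N/P 5, within the gel's detection limit. Needing more than nominal charge equivalence is reasonable, since some DOTAP faces inward and PEG shields the surface. N/P 5 is the sensible working ratio, as the lowest showing full retention without further excess lipid. Encapsulation, serum protection and delivery remain separate questions.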